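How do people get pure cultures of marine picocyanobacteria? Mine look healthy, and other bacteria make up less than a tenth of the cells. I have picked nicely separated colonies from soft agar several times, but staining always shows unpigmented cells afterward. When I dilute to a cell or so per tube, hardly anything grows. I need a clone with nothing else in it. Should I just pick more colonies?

More picking may not help, since contaminants probably swim through soft agar, and lone cyanobacteria often need bacterial company. Give them that company across a barrier. Mix live helpers, such as Alteromonas, into soft nutrient-amended seawater agarose at 100,000 cells/mL and cover it with a 0.2 µm filter. Immediately add 10 µL drops holding about one cyanobacterium each. Dry the drops completely so that stray bacteria cannot swim. Allow four to six weeks under your normal lighting. Getting about as many colonies as cells deposited supports clonality. Screen several by broth and staining, because some will remain contaminated.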